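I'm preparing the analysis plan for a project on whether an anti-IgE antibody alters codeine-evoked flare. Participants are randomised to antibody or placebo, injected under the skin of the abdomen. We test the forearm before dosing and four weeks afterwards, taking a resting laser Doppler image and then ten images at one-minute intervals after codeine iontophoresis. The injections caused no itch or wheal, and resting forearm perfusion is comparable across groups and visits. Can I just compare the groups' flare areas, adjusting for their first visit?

Yes, that analysis suits your design. The thing I checked was where and when the treatment went in. A pretreatment injected into the patch of skin about to be challenged can create its own flare, even with no itch or wheal. In forearm dermis, that means approximately 3 cm² for 100 µl of saline and 6–7 cm² with 1 mg of furosemide. These are loose estimates that not every laboratory would reproduce, so anyone using that design should measure the injections alone.

Your injection went into the abdomen four weeks before the forearm was retested. Its local flare cannot be in your images, and you can proceed normally.

1. Process the scans blind to allocation, using the same field size and settings throughout.
2. Derive a threshold for every participant and visit from the resting image, at two standard deviations above its mean pixel value.
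3. In each later image, count the contiguous pixels exceeding that threshold around the codeine site. Multiply by the area per pixel to obtain square centimetres.
4. Reduce each series to one prespecified outcome, such as mean flare area over the ten minutes.
5. Fit the linear model: week-four flare = intercept + b₁ × treatment + b₂ × first-visit flare. Code antibody as 1 and placebo as 0. Including the first visit accounts for stable differences in how strongly people respond.
6. Inspect the residuals for skew and unequal spread, then report b₁ with its 95% confidence interval. Present any codeine-evoked itch and wheal as separate outcomes.

The coefficient b₁ estimates the antibody's effect on codeine-evoked flare, with a negative value indicating a reduction. You do not need additional injection-only forearm sites or a correction for injection flare.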